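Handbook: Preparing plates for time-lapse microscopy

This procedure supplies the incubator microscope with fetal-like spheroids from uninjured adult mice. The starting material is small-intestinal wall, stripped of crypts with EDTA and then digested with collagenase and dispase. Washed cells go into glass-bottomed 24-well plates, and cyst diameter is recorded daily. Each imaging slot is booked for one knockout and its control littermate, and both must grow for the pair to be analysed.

1. Set 150–200 µL Matrigel per well at 37°C to provide a surface.
2. Add cells in 250 µL liquid EGF/Noggin/R-spondin medium. Cells suspended in gel, even over an underlay, miss surface attachment, and roughly two-thirds of mice then yield nothing.
3. Incubate for one hour at 37°C. This attachment period should make most pairs usable.
4. Gently remove the liquid, then set 100–150 µL Matrigel on top to enclose the attached cells.
5. Feed with the same medium plus 10 µM Y-27632.

Support comes from one laboratory, so check against domes using a split digest.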